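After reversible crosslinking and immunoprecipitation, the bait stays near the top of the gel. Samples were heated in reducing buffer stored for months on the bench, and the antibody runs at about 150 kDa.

The reducing agent in your sample buffer has almost certainly gone off. Reduced IgG runs at about 50 and 25 kDa, so a 150 kDa band means its disulfides survived. A disulfide crosslinker such as DSP would have survived too, leaving your bait in large complexes.

Add freshly made DTT to 100 mM, or fresh 2-mercaptoethanol to 5%, to any leftover sample. Heat at 95 °C for five to ten minutes and rerun it, ideally beside an uncrosslinked sample. The antibody should split into heavy and light chains, and the bait should drop to its usual size. You only need to repeat the IP if nothing is left.

If the antibody splits but the bait stays high, suspect heat aggregation, particularly with a membrane protein. Reduce a new, unboiled sample at 37 °C for 30 minutes instead. Also check that your crosslinker is thiol-cleavable, since formaldehyde needs longer heating, around 20 minutes at 95 °C.

From now on, store the buffer without reductant and add DTT from single-use aliquots kept at −20 °C.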